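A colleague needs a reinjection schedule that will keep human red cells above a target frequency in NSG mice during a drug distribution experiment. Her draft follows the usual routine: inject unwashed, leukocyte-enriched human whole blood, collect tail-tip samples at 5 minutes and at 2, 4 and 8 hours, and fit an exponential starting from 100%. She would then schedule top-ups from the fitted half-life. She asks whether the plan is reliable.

A quick fit could overstate the half-life and space the injections too far apart. With this blood, red cell frequencies can climb for 2–4 hours, covering much of her sampling window. Whether that reflects returning cells or an initial undercount is unknown, but either way the fitted slope would not measure clearance alone.

She should first try leukoreduced packed red cells, which decline without the climb, for both the pilot and the main experiment. Bleeds at 2 and 5 minutes will show some of the early loss, and later samples should extend across the intended interval. Because cells are already missing at 5 minutes, she cannot treat that value as the entire dose.

The pilot must also use her intended dose, as half as many packed cells can give less than a quarter of the early frequency.

Her target is an actual frequency, so she needs raw values plotted beside the normalized ones. She should drop the whole blood fit, schedule top-ups before the raw packed cell curve crosses her target, and confirm the level before each reinjection.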